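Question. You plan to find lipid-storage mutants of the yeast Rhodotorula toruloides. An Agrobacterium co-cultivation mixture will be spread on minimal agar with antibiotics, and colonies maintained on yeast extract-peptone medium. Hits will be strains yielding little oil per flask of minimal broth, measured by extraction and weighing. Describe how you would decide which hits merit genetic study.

Model answer. Uneven dye uptake, the familiar worry in lipid screens, is irrelevant because the oil is weighed.

More significant is that the only early test of independence takes place among other living cells. Wherever a function is already provided, the need for it is obscured. Thus artificial tethers between organelles can seem equally effective until the natural tether is depleted, probably because it compensates for the poorer one.

Here, bacteria and untransformed yeast might compensate for a mutant's missing nutrient. Alone in a flask, it would yield few cells and little oil, and be mistaken for a storage mutant.

Minimal selection after co-cultivation can recover such poor growers in Fusarium, possibly through cross-feeding. This yeast may behave similarly, and screening by yield would concentrate them, so auxotrophy needs a direct test. I would streak hits to bacteria-free single colonies on rich medium, then spot equal numbers of washed cells separately on rich, antibiotic-free selection and screening media, including the parent. Strains needing rich medium would receive amino acids, vitamins and nucleobases, in pools and then individually. I would prioritise hits whose oil stays low when biomass is normal.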